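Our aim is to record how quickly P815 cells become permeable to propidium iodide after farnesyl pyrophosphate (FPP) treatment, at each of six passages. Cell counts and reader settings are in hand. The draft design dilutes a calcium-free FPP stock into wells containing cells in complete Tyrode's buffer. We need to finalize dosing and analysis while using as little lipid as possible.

The stock lacks calcium, but the wells contain it, so FPP can still precipitate on arrival. We will instead wash cells free of calcium, expose them to FPP in 0.9% NaCl for 10 minutes, and then trigger death with 2 mM CaCl₂. Calcium addition defines time zero, and each hour-long trace will be divided by its baseline. We will titrate across 6–30 µg/mL, anticipating a severalfold lipid saving. Because other buffer differences may contribute, the first plate will also test calcium before FPP in the same saline.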